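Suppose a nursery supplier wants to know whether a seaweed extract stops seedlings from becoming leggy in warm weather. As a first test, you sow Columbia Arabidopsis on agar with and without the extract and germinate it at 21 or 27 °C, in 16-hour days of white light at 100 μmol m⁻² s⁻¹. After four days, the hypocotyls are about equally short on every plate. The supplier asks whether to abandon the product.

You cannot say yet, because the extract had almost no stretching to prevent. Brightness, timing and day length have to be chosen as a set. In bright, long days, seedlings that germinate warm hardly respond. Either lower the light to about 10, or keep 100 and give every plate four days at 21 °C before moving half to 27 °C for another four. Expect warm controls at least twice as long as cool ones. Bright eight-hour days can work from germination too. Lamps differ, so confirm that untreated seedlings stretch before judging the extract.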